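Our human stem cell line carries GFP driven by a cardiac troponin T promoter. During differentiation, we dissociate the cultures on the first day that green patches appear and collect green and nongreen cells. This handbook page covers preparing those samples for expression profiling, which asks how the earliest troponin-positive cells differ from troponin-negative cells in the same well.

1. Co-stain troponin T and GFP on the harvest day, because a reporter can trail a newly induced protein. This line may show no lag, so measure it.
2. Count both the green cells containing troponin and the troponin-positive cells showing green. A nearly pure green fraction can still leave most cardiomyocytes in the comparator, shrinking expression differences.
3. Aim for over 90% agreement each way, with under 10% of nongreen cells containing troponin. Otherwise, sort fixed cells by troponin antibody with RNA protection, or validate a later day, because regating cannot reveal dark cardiomyocytes.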